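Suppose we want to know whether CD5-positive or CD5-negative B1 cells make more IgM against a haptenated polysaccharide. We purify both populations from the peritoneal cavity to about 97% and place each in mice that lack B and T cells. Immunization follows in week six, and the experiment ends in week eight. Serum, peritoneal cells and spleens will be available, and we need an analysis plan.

Begin with what happens between injection and harvest. A contaminant at fraction f, expanding r times as much as the other cells, reaches fr/(fr + 1 − f). A hypothetical 3% with a tenfold advantage becomes about a quarter of the population. B1a cells may also lose CD5. Either route leaves B1a recipients mixed, while B1b recipients tend to remain mostly B1b.

Antibody reflects both populations present. Group means can therefore converge even when the subsets differ, and dividing by total B cells only blends their contributions. Separating them requires two counts per mouse, which leads to this procedure.

1. Collect matched serum and counted lavage from each recipient.
2. Identify B1 cells as CD19-positive, IgM-high, IgD-low, CD43-positive and CD23-negative. Split them by CD5 afterward, guided by a staining control and intact wild-type cells.
3. Compute subset number = live lavage cells × subset fraction of live cells, and plot both numbers by group. This is the decisive step, since preserved phenotypes would justify the simple comparison.
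4. Assay specific IgM, along with total IgM to confirm functional reconstitution.
5. Plot specific IgM against each count and calculate Spearman correlations. Look within groups too, because pooling can manufacture a trend.
6. Given enough mice and counts that are not strongly correlated, fit log(specific IgM) = a + b × log(B1a + 1) + c × log(B1b + 1), and compare b with c. Otherwise, just describe the plots.
7. Try total B1 number as the predictor. If it does equally well, engraftment may explain the titers.
8. Count splenic antibody-secreting cells and examine unimmunized recipients, since responders migrate and activation may lower CD5.

Titers following B1b counts in both groups suggest CD5-negative responders, but distinguishing conversion from outgrowth takes congenic or allotype-marked donors. The supporting evidence is narrow and qualitative, and other laboratories' findings vary, so use step 3 to test the premise in your mice.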